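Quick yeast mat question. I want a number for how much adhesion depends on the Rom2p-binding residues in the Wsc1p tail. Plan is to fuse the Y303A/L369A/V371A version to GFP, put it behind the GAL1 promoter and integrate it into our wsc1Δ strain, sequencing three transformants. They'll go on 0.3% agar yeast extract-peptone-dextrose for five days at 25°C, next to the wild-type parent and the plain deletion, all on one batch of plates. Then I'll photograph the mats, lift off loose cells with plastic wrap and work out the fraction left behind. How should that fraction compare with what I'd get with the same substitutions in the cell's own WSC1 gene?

The GAL1 promoter needs galactose to switch on, and glucose represses it strongly. Your plates contain dextrose, which is glucose, and no galactose. The mat will draw down the glucose over five days, but that only eases repression. Without an inducer, Gal80p still holds Gal4p inactive, so the cells will make little or no Wsc1p-GFP. Any protein carried over from a galactose preculture would be diluted away within the first several divisions.

I'd therefore expect all three transformants to look like the plain deletion and leave about the same fraction behind, however correct their sequences are. You would get that result even with wild-type WSC1 behind this promoter.

The same substitutions in the cell's own gene would give you a protein expressed under its normal control. If it keeps some function, that strain should retain more cells than the deletion, possibly as many as the parent, and your construct would overstate how much the residues matter. If the residues are essential for adhesion, the two fractions could agree, but your experiment couldn't tell you that was the reason.

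I'd make the substitutions at the WSC1 locus, or integrate the mutant behind its own promoter, and build a matching wild-type Wsc1p-GFP strain. Moving to galactose plates is a poorer fix, because it changes the carbon source, which affects mat development, and probably overexpresses the sensor. Check that the tagged wild type restores adhesion and that the mutant reaches the cell surface at a similar level.

Then run them beside the parent and deletion as planned. For your number, take the drop in retained fraction from tagged wild type to mutant and divide it by the drop from tagged wild type to deletion. That gives the share of Wsc1p-dependent adhesion lost through these substitutions.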